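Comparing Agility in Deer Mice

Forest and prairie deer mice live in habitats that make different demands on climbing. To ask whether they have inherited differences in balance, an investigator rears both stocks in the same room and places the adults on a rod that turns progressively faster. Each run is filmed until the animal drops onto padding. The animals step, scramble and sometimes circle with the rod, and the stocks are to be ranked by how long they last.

An animal can last longer simply by clinging. Fall times alone may credit this to balance, whereas stopping at the first passive revolution can erase a real difference between stocks. In every run, therefore, record the time of that revolution, the time of the fall and the number of revolutions. Compare the stocks on time before the first revolution (the whole run if none occurs) and time after it. A gap before it is consistent with differing coordination. A gap only afterward, accompanied by differing revolution counts, points toward ability or motivation to hold on.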